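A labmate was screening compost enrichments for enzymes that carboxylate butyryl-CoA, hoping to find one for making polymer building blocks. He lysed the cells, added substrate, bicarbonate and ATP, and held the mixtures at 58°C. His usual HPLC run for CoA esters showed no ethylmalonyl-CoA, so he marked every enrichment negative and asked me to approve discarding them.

Keep the cultures until he has looked for free ethylmalonate. A hot lysate may hydrolyze the new thioester almost immediately, making a productive enrichment look blank without any further metabolism. He should rerun with [¹³C]bicarbonate, avoid hot acid during workup, and analyze dried, MTBSTFA-treated samples by GC-MS against authentic ethylmalonate. After natural isotope correction, a hit is labeled acid that increases over time and needs both butyryl-CoA and ATP. This reasoning extends from methylmalonyl-CoA, so he should confirm that spiked ethylmalonyl-CoA yields the acid in his lysates at 58°C.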